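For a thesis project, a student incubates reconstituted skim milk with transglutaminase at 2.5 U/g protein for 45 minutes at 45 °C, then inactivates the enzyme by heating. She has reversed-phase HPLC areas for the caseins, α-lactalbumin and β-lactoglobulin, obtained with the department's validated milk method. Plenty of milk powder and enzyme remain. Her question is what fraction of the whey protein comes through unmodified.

Above all, check the whey monomers on non-reducing SDS-PAGE. The need follows from what makes up an HPLC peak.

Let the control contain whey protein at concentration W, of which a fraction s survives treatment. The enzyme also converts a concentration C of casein into cross-linked products. If a fraction f of these elutes under the whey peaks, then, for equal detector response:

R = treated area/control area = s + fC/W.

Casein is plentiful, so C can reach about twice W. An f of just 0.05 would then make 90% survival read as 100%. Such overlap is the likely reason peaks can grow while monomers decline, although the interfering species and the real bias remain unknown. Changing HPLC methods need not remove it. Finding s therefore takes these steps.

1. Prepare milk at 0, 1, 2 and 3 U/g alongside the working dose, all incubated and inactivated alike. Add an unheated sample to reveal what heat alone does.

2. Calculate R against the heated zero-dose sample. Since s cannot exceed one, R above one by more than repeatability indicates interference. R near one leaves s undetermined.

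3. Separate the series on a non-reducing 4–20% gradient gel with milk protein standards. Cross-linked products are larger and migrate behind their monomers, so whey bands fading with dose show modification. Calibrated densitometry gives s, though it says nothing about folding. Size-exclusion chromatography serves poorly because casein monomers overlap whey proteins.

4. For a bulk estimate, precipitate at pH 4.6, filter at 0.45 µm and measure filtrate nitrogen by Dumas combustion. Protein equals (nitrogen − non-protein nitrogen) × 6.38 × dilution factor, and retention equals treated over control. Check the filtrate on a gel, since acid-soluble cross-linked material would count too.

Conclude that loss is negligible only if the independent measurements show this with adequate precision. With R alone, preservation remains unconfirmed.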